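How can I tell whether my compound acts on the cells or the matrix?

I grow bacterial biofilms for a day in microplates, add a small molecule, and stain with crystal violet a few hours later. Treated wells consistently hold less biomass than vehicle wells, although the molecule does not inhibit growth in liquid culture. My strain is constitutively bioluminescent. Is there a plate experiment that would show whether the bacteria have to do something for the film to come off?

Switch metabolism off reversibly with sodium azide and see whether dispersal follows it. The dose matters most. The familiar 0.02–0.2% can be 30-fold or more too low, leaving cells able to respond while you believe them inactive. Established Salmonella Typhimurium biofilms in 1:20 tryptic soy broth at 30°C need around 6% (w/v) for 2 hours.

1. Dissolve azide in your assay medium. For 6%, make 0.60 g up to 10 mL. This amount could kill you, so weigh it in a fume hood and collect it as hazardous waste.
2. Replace the medium on established films with 0.5–10% azide, including wells without any. Record luminescence every 15 minutes, preferably overnight.
3. Select the lowest concentration and shortest exposure that reach background and stay there for the whole assay.
4. Pretreat fresh films, then change the liquid to give compound and vehicle groups, each with and without azide. Keep the azide groups at full strength, or the cells can recover.
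5. Incubate for 2 and 4 hours, checking on a parallel plate that the signal stays down with compound present.
6. Wash out the azide, since acid releases toxic hydrazoic acid, and stain. After blank subtraction, percent remaining is 100 × compound absorbance / matched vehicle absorbance.
7. Verify that azide alone preserves biomass.

Washout is your key control. Dispersal that is blocked by azide and restored by its removal supports a need for active cells. Dispersal during confirmed suppression suggests an action independent of metabolism. If neither group disperses, check viability and test the compound on films that never met azide.

The 6% figure rests on limited work with one strain and medium, so titrate in your own system. Light is only a proxy for ATP, and recovery does not mean every cell survived. Add viable counts and an equimolar salt control, which is 5.4% sodium chloride for 6% azide.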